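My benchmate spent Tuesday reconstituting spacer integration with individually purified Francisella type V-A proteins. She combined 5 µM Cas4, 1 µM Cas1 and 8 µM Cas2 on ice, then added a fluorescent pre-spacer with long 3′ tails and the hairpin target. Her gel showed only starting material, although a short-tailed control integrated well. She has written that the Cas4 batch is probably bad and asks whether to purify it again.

That blank lane is expected even with healthy Cas4. Here Cas1 blocks its nuclease, unlike the activation seen in some type I systems, so the tails never become short enough to integrate. She should first compare cleavage with and without Cas1. If Cas4 cuts alone, she should give the pre-spacer 30 minutes at 18 °C with about 5 µM Cas4 and DTT, checking that shortened DNA survives. Only then should Cas1, Cas2 and target go in, for 30 minutes at 30 °C. A co-expressed, co-purified three-protein complex also works.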